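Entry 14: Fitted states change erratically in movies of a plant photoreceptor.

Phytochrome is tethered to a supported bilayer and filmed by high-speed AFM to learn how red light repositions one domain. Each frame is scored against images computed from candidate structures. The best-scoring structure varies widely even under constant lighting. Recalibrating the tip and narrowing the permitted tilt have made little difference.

Suspect movement between scan lines. It roughens the outline, and a score weighting all pixels equally picks whichever structure fits those edges, even with the correct tip and limited tilt.

To correct this, simulate frames one line at a time, randomly perturbing the starting position and angles afresh for each line. Increase the perturbations until they cover the roughness you observe, erring high. Train a network to recover both the state and the clean image. Classify your frames first, then obtain orientation by fitting only that state's structure to the denoised frame. Verify on distorted simulations from held-out trajectories.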